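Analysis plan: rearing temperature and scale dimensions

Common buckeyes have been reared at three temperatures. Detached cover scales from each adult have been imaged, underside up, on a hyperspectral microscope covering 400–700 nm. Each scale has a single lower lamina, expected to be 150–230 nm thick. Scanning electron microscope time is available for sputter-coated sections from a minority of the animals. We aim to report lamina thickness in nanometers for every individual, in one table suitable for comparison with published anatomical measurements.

The table would combine optical and sectioned thicknesses, which are not interchangeable. Lamina spectra tend to lie 40–80 nm redward of section-based calculations, making optical estimates about 20–25 nm larger. Pooling raw values could create or mask a temperature effect. The cause is unresolved: slight tilt contributes only about 1 nm, and subtracting the sputter coat increases the difference.

We will therefore proceed as follows.

1. We will fit each spectrum to an ideal film in air with index 1.56, averaged over the illumination cone.
2. For calibration animals spanning all treatments and the thickness range, we will take at least twelve edge-on measurements across three imaged scales.
3. We will estimate one offset as the mean of optical minus sectioned thickness, and validate it on reserved animals.
4. We will subtract that offset from all optical estimates and carry its uncertainty forward.

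Because findings vary among laboratories, 20–25 nm is only a provisional expectation for our instruments. Irregular offsets or poorly matched spectral shapes will be investigated before any pooling.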